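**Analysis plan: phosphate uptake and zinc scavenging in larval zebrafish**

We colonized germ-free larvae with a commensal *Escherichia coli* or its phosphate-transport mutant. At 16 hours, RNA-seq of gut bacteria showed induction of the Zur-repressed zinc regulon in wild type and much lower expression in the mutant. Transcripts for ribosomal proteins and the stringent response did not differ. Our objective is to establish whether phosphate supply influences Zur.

**First question.** We will test whether the mutant remains able to induce genes. General inactivity would mimic Zur repression, and relative transcript abundances cannot exclude it. Evidence for this effect is limited to one species in macrophages, so we will check it directly in fish.

**Procedure.** Both strains will carry anhydrotetracycline-inducible GFP, validated in broth, and a red marker used only for counting. Separate groups will receive inducer or vehicle just after colonization and at 16 hours. Parallel larvae will provide viable counts.

**Endpoint.** For each biological replicate, we will divide green cells by total red cells, gating on vehicle controls, and compare with time-matched wild type.

**Decisions.** An early response that vanishes in viable mutants will indicate quiescence. Failure of wild type to respond will make the assay uninformative. Only a preserved late response will lead us to pursue specific regulation or differences in gut environment.

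**Confirmation.** We will delete *zur* in both backgrounds. A double mutant derepressed in broth but low in fish will exclude Zur as the cause. Rescue by phosphate or complementation will implicate shortage without proving a regulatory link.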